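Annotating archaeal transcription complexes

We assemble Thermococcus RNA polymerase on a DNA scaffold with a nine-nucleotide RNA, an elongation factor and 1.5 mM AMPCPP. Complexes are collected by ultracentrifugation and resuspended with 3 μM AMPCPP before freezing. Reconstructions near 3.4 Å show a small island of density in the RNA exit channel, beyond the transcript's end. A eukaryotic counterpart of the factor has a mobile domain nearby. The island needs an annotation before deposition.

Copying the eukaryotic assignment could turn leftover AMPCPP into a protein contact that does not exist.

1. List reagents at their assembly concentrations, because nucleotide may persist in an unfilled RNA channel through centrifugation and dilution.
2. Measure the island against a transcript nucleotide, since a domain would be many times larger.
3. If they are comparable, model AMPCPP first, because the channel can accommodate bases and phosphates. Cross-check the fit between half-maps.
4. Annotate a sound fit as probably preparation-derived, quoting 1.5 mM. Support for such retention is limited, so check a sample lacking AMPCPP.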